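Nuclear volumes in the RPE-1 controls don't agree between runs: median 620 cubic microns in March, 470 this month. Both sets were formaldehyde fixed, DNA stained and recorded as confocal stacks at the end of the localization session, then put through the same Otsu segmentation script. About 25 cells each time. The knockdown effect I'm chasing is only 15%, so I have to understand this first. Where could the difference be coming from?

My first suspect is the state of the sample at the end of the localization session, when both the buffer and the stain have changed. Your 24% drop is only 9% per axis, so it wouldn't take much. I'd consider these causes, in order:

- The buffer may have shrunk the nuclei. Glucose oxidase buffers acidify over hours in air, and even fixed nuclei can shrink within minutes of a sudden drop below about pH 4. Slow acidification on the sample distorts them much less, so ask whether this month's cells went straight into aged or acidified buffer. Check the pH both going on and coming off, and use a fresh mix with 50 to 100 mM Tris at pH 8 in a sealed chamber. If your dye needs acid to blink, let fresh glucose oxidase buffer made in PBS acidify on the sample over three to five hours instead.

- Bleaching or weaker staining may have moved the Otsu boundary. In dim or patchy nuclei, it can cut into the edge and leave holes. Fill the holes and check the outlines against a lamin stain.

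- The cultures may have differed. Dense or serum-depleted RPE-1 cells accumulate in G0/G1 with smaller nuclei, so match seeding density and time to fixation.

- The axial scale may have changed. An oil objective stretches aqueous samples by roughly 15 to 20%, so a different objective or a glycerol-rich buffer matters. Compare the metadata, including the z step the script assumes.

Start by overlaying the masks on the existing stacks and comparing projected area and height separately. Masks that sit inside the visible edge implicate segmentation, while a change in height alone suggests optics or flattening. A smaller area with good masks points to shrinkage or biology.

Then image the same ten nuclei in PBS, in buffer of the age you normally use and after a normal session, including some you never exposed to the localization laser. Shrinkage in all of them implicates the buffer, and shrinkage only in the exposed ones implicates bleaching. If neither happens, look to culture and fixation.

For the knockdown, take the volume stacks first, in PBS, with controls processed alongside. With typical scatter, two medians of 25 cells can differ by 15% by chance, so measure about 100 cells per condition in at least three paired experiments.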